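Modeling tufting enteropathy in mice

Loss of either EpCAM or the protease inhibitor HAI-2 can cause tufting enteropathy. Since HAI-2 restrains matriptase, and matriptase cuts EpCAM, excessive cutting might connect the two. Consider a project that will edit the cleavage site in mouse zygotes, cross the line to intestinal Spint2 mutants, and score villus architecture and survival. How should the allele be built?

Substitute glutamine or leucine for Arg80, and leave Arg81 intact. Either change removes about four-fifths or more of the excess cleavage, although homozygotes develop colonic damage and live only two to three months. The conventional R80A/R81A allele behaves much like a null, with severe leakage and death by about three weeks. Abundance, localization and dimerization assays miss this defect, whose cause remains unknown.

Validate the allele in three stages. First, blot mutant and wild type after co-expression with matriptase. Second, compare homozygotes with wild-type littermates, Epcam nulls and intestine-specific matriptase nulls, following survival and assessing histology and permeability near three weeks. A useful comparison tells the two nulls apart. Third, measure cleavage in intestine, where some persists without HAI-2.

Neither single substitution extends the roughly one-week life of mice lacking intestinal HAI-2. Removing intestinal matriptase on the glutamine background extends it to about three weeks. The rescue cross should therefore include matriptase deletion, and should begin only with an allele clearly distinct from the Epcam null.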